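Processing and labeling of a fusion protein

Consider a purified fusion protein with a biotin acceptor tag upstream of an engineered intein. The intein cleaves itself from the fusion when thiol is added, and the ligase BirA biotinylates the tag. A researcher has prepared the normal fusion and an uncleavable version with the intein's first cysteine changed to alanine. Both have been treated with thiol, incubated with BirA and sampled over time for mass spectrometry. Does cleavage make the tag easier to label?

Compare the two proteins directly. First check on a gel that the normal fusion has been cut and the alanine version remains whole. At each time, divide the biotinylated tag signal by the sum of the biotinylated and unmodified signals, measuring the same stretch of protein in both samples. Use matched protein, ligase and thiol concentrations, and concentrate on early times, before labeling approaches completion. Reproducibly faster labeling of the cleaved sample indicates that cleavage helps.

A cleavage-site substitution deserves more suspicion when the enzyme that adds the modification also binds and cuts that site. The uncleavable site may then retain the enzyme and suppress modification nearby, imitating a requirement for cleavage. In such systems, one blocks cutting by disrupting docking and confirms the result by deleting the site.

In this experiment the intein does its own cutting. BirA recognizes the acceptor tag and has no role at the junction, so the substitution leaves no stalled cleavage complex to hold it. The ordinary point mutant is an appropriate control, and no further constructs are needed.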